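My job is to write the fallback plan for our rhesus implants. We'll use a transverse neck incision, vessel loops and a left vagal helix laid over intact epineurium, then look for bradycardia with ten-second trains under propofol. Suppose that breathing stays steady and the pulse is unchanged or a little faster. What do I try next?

More current is tempting, but I'd be turning up a stimulus without knowing everything it reaches. If two adjacent pathways pull in opposite directions, driving both can cancel or invert the signal, and a well-connected device looks ineffective.

For us, the second pathway would be the sympathetic trunk. In these monkeys it usually runs right beside the vagus and can merge with it, so my carefully preserved epineurium might be wrapping two nerves. Cardiac reversal is thinly documented, but a faster pulse would point that way. An unchanged pulse says little, since vagal slowing here is only about 4%, and ten seconds may be too brief, as breathing under propofol takes about 15 to start slowing. I could end up discarding a sound electrode or overdriving a misplaced one.

So the fallback starts with dissection, and I'll move that into the initial operation too. I'll follow the trunk under the microscope for about 3 cm and take it off the vagus, opening the shared covering if they're fused and sparing the fascicles. With the trunk outside all coils and the animal breathing for itself, I'll run 30-second trains upward from 0.2 mA. Success means a reproducible respiratory fall exceeding 20%, probably near 1 mA. Tachycardia sends me back to look for trapped sympathetic tissue.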